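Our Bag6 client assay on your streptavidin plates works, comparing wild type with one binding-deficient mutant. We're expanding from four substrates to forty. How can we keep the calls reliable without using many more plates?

Run all forty on one 96-well plate, with one wild-type and one mutant well per substrate, and repeat that on three separate days. Independent repeats tell you more than adjacent duplicates. Add a fourth plate for doubtful calls. I'm assuming biotinylated Bag6 is the captured partner.

1. Use the sixteen spare wells for controls: a strong client and a weak client against both proteins in duplicate (eight wells), a non-binder against both in duplicate (four), and four blanks. Choose the clients from your original four so you can compare runs.
2. Keep each wild-type and mutant pair adjacent, but move pairs between runs so that edge effects don't follow a substrate.
3. Load both proteins equally, below the plate's capacity, and confirm capture once for each batch. Unequal loading would bias all forty calls.
4. Measure each substrate's soluble input after a spin, and use a similar concentration within your established linear range. Prepare substrates afresh for each repeat, and score poor expressers as untested.
5. Set the rules beforehand. A reasonable start is wild-type signal more than three standard deviations above the non-binder, pooled across runs, and at least twice the mutant signal in all three repeats. Report the difference as well as the ratio, because ratios become unstable near background. Repeat any plate where the weak client fails.
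6. Use the fourth plate for borderline substrates and those high with both proteins, adding no-Bag6 wells and a short dilution series. High signal without Bag6 means sticking to the plate. Signal that needs Bag6 but survives the mutation may reflect a different binding site, so don't call it a non-binder.

The main new risk is that hydrophobic substrates differ widely in stickiness, so keep your validated blocking and wash conditions, and don't add detergent without checking that binding survives. Avoid pooling substrates, since they compete for Bag6. Finally, confirm a few hits across the signal range by co-immunoprecipitation, ideally alongside versions lacking the hydrophobic segment.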